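When part of a model is fixed wrongly, the free parts compensate. Plant virologists estimate how many genomes start an infection from how often two colour tags share a cell. If unequal colours are assumed equal, the shortage of two-colour cells is misread as fewer founders.

Likewise, lamp light leaking into a surgical microscope can make the spectral background rise. A fit that forbids a rise pushes that light into its residuals and its tumour-marker estimate, probably understating weak signals.

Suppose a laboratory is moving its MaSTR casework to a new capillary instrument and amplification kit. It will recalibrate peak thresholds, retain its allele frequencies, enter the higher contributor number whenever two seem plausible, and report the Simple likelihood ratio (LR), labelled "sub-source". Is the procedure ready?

The contributor number is imposed, like the colour shares and the slope, so its error must go somewhere. Here it creates a loosely constrained component, which probably offers outsiders extra matches when position can change between loci. Limited evidence shows that one surplus contributor lifts non-contributors' Simple LRs above 1, falsely favouring inclusion, while their Overall LRs remain below or near 1. Suspect this on the new platform too.

The procedure needs amending. Specify the Overall LR: although labelled "sub-sub-source", it averages whole-profile LRs across positions, and so addresses contribution in any position. Run every plausible count in casework. Before starting, analyse known mixtures at the true count, one fewer and one more, recording both LRs for donors and non-contributors.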